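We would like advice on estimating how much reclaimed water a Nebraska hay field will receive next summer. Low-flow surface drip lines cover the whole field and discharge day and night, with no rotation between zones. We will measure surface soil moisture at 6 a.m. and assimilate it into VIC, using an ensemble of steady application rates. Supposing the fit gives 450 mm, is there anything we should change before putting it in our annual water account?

A hasty correction for watering time would understate your total. Someone who remembers that dawn observations can inflate irrigation estimates might trim your 450 mm to 300 mm, removing water that really reached the field.

That inflation arises when water comes in bursts but the model supplies it steadily. In VIC simulations, daily morning or twice-weekly applications leave the ground wetter at 6 a.m. than an equal steady supply, and the fit responds with something like a third to a half more water. The outcome differs from lab to lab, so an operator with timed irrigation should test it by simulating the same amount both ways and comparing moisture at the measurement hour.

Your lines run day and night over the entire field. The steady input in your ensemble is therefore the true schedule, and imposing pulses would introduce the very mismatch you want to avoid.

Keep the ensemble as designed, add up the fitted applications, and enter the total in your account with its usual uncertainty and no timing adjustment.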